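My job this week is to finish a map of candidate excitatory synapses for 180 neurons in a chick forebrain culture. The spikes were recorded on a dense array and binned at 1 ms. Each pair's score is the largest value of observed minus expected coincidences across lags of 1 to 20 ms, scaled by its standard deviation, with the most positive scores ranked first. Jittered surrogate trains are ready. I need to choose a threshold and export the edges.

The score is observed minus expected, with no squaring or absolute value, so it already carries a sign. That decides how I read the top of this list.

With mutual information or transfer entropy, I would worry about pairs where a spike predicts silence. Those measures reward such pairs, which are mostly unconnected, and I'd have to remove them before interpreting the tail. Here a shortage of coincidences gives a negative value and cannot lift a pair to the top. Each pair is also evaluated at its own peak, so differing delays within the window are covered. An extra sign filter has nothing to do.

I'll go ahead with ordinary thresholding. I'll run the surrogates through the identical calculation, including taking the maximum across lags, and use that null distribution to choose a cutoff that controls false discoveries across pairs. Then I'll export source, target, peak lag and score for everything above it. The edges will be labeled putative, since common input can also produce excess coincidences.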